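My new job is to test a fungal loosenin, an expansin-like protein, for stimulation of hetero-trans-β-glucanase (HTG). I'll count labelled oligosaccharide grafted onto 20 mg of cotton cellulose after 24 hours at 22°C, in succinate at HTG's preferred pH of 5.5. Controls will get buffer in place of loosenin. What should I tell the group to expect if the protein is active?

The pH here was selected for plenty of product, but my answer is a ratio between two tubes. Those are separate things to optimise, and an assay can give handsome counts while leaving an accessory protein almost invisible.

With the bacterial expansin EXLX1, stimulation of HTG is negligible at 5.5, greatest at 4.5 and intermediate at 6 to 6.8. There is no known mechanism to carry over to loosenin, so I can only suspect that it will look falsely inactive too. It could also err upwards. My buffer controls contain less protein, and extra protein of any sort may help, probably by keeping HTG from becoming stuck on cellulose.

I'll tell the group that neither outcome would be decisive as planned. I'll put 0.33 mg/ml bovine serum albumin in every tube, then compare loosenin with buffer in triplicate at pH 4.5, 5.5, 6 and 6.8, with EXLX1 as a positive control. The working pH will be whichever gives the largest repeatable ratio after inactive-HTG blanks are subtracted, provided counts stay well above background. If the benefit is specific, it should withstand extra albumin, as EXLX1's does.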